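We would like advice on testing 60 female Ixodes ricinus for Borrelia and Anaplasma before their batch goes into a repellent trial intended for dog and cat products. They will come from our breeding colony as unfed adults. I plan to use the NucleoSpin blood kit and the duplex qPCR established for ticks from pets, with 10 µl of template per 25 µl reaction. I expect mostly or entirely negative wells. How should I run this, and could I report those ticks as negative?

Yes, your plan is suitable. The concern with this kit and assay arises in females removed from dogs and cats, whose extracts can block detection at 10 µl even when the ticks are flat. Results differ between labs, so anyone testing those should spike their own negatives and retest at 2 µl if that clears the failures. Yours are unfed, colony-bred females, for which 10 µl works with the same kit and assay. You can proceed normally.

1. Pick the 60 females from across the batch's containers, so that the sample represents the ticks going into the trial.
2. Homogenise and extract each tick separately, using clean tools. Carry an extraction blank through with each set to reveal contamination.
3. Elute in your standard volume and set up duplicate 25 µl reactions with 10 µl of template. Keep that volume, since dropping to 2 µl would sample a fifth as much DNA and make light infections easier to miss.
4. Include positive controls for both targets and no-template controls on every plate. Repeat any plate whose positive controls fail, and trace any signal in a blank before accepting the associated samples.
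5. Read each target using your usual curve and Cq criteria. Repeat extracts whose duplicates disagree, as this is common when few copies are present.
6. Record a target as not detected when both wells are blank and the controls pass. These negatives need no second round at a smaller volume.
7. Give the number positive out of 60 for each organism, with a confidence interval. For a large batch, zero in 60 corresponds to a one-sided 95% upper limit of about 5%.

If any tick is confirmed positive, hold the batch and investigate the colony. If none is, report all 60 as negative for both targets on the strength of the 10 µl run.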